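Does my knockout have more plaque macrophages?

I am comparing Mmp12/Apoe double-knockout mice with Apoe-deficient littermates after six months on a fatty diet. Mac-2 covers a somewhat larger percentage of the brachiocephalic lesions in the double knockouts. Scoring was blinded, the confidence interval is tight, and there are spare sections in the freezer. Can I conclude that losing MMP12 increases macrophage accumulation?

Only a subset of plaque macrophages stain for Mac-2, and that subset varies in size. It dwindles in advanced lesions and can expand with statins or with loss of MMP12, which cleaves the antigen, galectin-3. Your knockouts might even have fewer macrophages, however precise the scoring. Thaw those spares and let CD68 answer the accumulation question. Add galectin-3 and a nuclear dye, score complete plaques on three to five sections per mouse, and state separately what proportion of CD68-positive cells are also Mac-2-positive. So far you have shown only greater relative Mac-2 area.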